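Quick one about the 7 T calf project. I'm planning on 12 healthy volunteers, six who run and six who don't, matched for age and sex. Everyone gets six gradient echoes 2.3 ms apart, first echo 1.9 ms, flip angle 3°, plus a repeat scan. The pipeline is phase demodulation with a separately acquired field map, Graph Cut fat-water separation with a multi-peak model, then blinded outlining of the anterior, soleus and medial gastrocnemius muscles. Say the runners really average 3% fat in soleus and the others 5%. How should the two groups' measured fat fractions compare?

The runners should measure lower, at about 3% in soleus against about 5% in the non-runners. The gap of roughly 2 percentage points should come through essentially intact.

The setting worth checking at 7 T is the echo spacing. The main fat peak sits about 1,000 Hz from water, so the two come back into phase roughly every millisecond, and 2.3 ms might seem too slow. What matters, though, is where each echo lands in that cycle. Your spacing is about two and a third cycles, so the relative phase advances by roughly 120° per echo, which separates the signals well. The fat frequency is aliased, but it doesn't land on water, and the fit accounts for this using the actual echo times. Demodulating with the field map removes most of the field variation that could cause fat-water swaps, and Graph Cut handles the remainder.

The 3° flip angle keeps T1 weighting small. Even with a repetition time as short as 20 ms, fat would be overestimated by roughly a tenth of its value or less, giving something like 3.2% and 5.4%. The multi-peak model accounts for the smaller fat resonances, and averaging over a whole muscle suppresses random noise. Any small remaining offset should be similar in both groups, since they share the acquisition and the outlining is blinded.

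With six people per group, how clearly the difference stands out statistically will depend on the spread between individuals. Plot each person's value, report the group difference with its confidence interval, and use the repeat scans to show measurement precision.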